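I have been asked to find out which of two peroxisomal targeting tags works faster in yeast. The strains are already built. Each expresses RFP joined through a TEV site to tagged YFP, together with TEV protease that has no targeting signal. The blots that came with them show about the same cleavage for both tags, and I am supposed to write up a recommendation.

Before calling a tie, I need to know whether import stops the cutting. It may not. Peroxisomes take in folded complexes, so the protease probably rides in on the reporter, though that is unproven. Matching bands could conceal a roughly tenfold gap in import before cleavage.

Location preserves the order of events, since RFP freed early stays cytosolic and RFP freed after entry stays peroxisomal. I'll image both strains at one protease level that leaves both pools measurable, find peroxisomes by YFP, and recommend the tag with the higher background-corrected ratio of peroxisomal to cytosolic RFP.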